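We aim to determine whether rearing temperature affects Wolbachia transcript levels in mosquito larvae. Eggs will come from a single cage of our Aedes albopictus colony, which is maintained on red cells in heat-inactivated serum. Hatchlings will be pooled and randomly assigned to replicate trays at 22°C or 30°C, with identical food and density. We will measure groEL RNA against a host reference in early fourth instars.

The two temperatures will be compared directly. Heating matters when an artificial meal is used to infer responses to blood: in adult females, heated human plasma fails to produce the six-hour rise in Wolbachia transcripts that unheated plasma does. Here both larval groups share the same parents and parental diet, and the question concerns temperature, so no unheated group is needed. We will confirm that the reference is stable across temperatures, treat trays as replicates, and report the expression ratio with its confidence interval. The colony will stay on its usual diet.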